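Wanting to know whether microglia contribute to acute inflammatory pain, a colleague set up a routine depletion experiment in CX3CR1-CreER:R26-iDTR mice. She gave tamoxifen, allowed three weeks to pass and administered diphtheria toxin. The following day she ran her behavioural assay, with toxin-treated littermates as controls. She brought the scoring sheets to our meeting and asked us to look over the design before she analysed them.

The usual practice of testing at peak depletion probably confounds two cell types. Waiting after tamoxifen does not protect dorsal root ganglion macrophages, and they can also drive pain. She should deliver the stimulus and record behaviour three days after the final toxin dose, when those macrophages have regained their numbers but spinal microglia remain scarce. Because support for this window is slim, she should stain cord, ganglia and paw skin from the mice she tests, expecting depletion in the cord alone. Even selective loss of formalin's second phase would not prove specificity.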